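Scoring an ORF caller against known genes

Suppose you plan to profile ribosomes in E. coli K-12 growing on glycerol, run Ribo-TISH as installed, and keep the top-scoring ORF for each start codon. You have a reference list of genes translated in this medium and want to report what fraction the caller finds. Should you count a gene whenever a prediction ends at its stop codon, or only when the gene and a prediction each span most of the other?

Require each to span most of the other. On E. coli data, Ribo-TISH run and filtered in this way often reports short fragments nested within genes. Any nested ORF in the gene's frame ends at the gene's stop, so stop matching would give a 90-nucleotide call full credit for a 1,200-nucleotide gene. Accepting any overlap ignores length too. Expect sensitivity at 1% reciprocal overlap to be roughly ten times that at 70%.

1. Put the coding-region coordinates of the translated genes in `genes.bed` and the calls in `predictions.bed`, with strand in the sixth column.

2. Count the genes for which a single same-strand prediction covers at least 70% of the gene, while the gene covers at least 70% of that prediction:

   `bedtools intersect -u -s -f 0.7 -r -a genes.bed -b predictions.bed | wc -l`

   Divide by the number of reference genes to obtain sensitivity. If reading frame matters, also require the matching prediction to share the gene's stop.

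3. Repeat with `-f 0.01` and `-f 0.9`, and compare the three sensitivities. Calculate the stop-only score as well. If it lies well above the 70% result, it is crediting calls of the wrong length.

4. If sensitivity drops steeply from 1% to 70%, open a genome browser and examine several genes that pass only at 1%. Short calls inside a gene show truncation. Calls that belong to a neighbor, or extend far beyond the gene, show a different mismatch.

The origin of the fragments is unsettled, but the scoring does not depend on it. The 70% cutoff is a practical convention that excludes short pieces without correcting them or confirming exact starts. Report the fraction of genes recovered at 70% reciprocal overlap, and state that rule beside the number.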